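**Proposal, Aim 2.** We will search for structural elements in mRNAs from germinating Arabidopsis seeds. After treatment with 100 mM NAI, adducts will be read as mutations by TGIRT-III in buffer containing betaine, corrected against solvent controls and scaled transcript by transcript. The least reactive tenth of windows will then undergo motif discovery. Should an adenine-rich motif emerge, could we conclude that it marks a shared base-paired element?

**Review.** This aim selects items by low signal and then asks what they have in common. Such a search recovers whatever the instrument detects badly, along with anything that is truly low. Here the items are sequence windows, so a base that yields few mutations would concentrate in the bottom tenth and come back as a motif. A property of the assay would be published as seed biology.

An adenine-rich motif is just what I would provisionally expect from that route. Although adenine is a strong responder in other SHAPE protocols, it can be the weakest with NAI and TGIRT-III. Whether it is modified less or its adducts are read less efficiently is unresolved, but in neither case would the motif alone establish pairing.

Please add a comparison of background-subtracted mutation rates for each base at accessible, unpaired ribosomal RNA positions, requiring 1,000 reads in both libraries. A deficit at those adenines would implicate the method. Then rescore the windows using only cytosine, guanine and uracil, select the bottom tenth afresh, and pursue the motif only if it is still enriched.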